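Why would a runny solution outperform a gel? I have been reading about peptide fibres that light can lock into polymers. Acidifying them forces stronger assembly, yet can reduce the reaction, probably because the molecules must pack in one particular way.

My other reading concerns yeast, where nicking DNA on both sides of a repeated gene adds copies. Two strong nicks can add fewer than a strong one with a weaker partner, possibly because simultaneous breaks frustrate repair. In each case the useful output crests before the driving force does.

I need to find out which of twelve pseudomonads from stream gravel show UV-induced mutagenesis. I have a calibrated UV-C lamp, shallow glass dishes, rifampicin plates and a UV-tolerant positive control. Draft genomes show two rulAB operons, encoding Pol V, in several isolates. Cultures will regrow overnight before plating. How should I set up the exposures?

I have to choose how hard to drive something, and my instinct is to drive it hard for a clear signal. But extra force can feed a competing process faster than the one I want. Dose corresponds to acidity or nick strength, and countable mutants to polymer or added copies. My competing process is probably cell death. A large dose could therefore make mutable isolates look inert, even while my tolerant control responds nicely.

The yeast trick of unequal partners has no equivalent with one lamp, so I will borrow the peptide chemist's habit of screening. A negative at the customary 100 J/m² would say little about Pol V, because pseudomonads nearly silent there can give about 5- to 60-fold induction at 5 J/m². Extra operons don't guarantee UV tolerance either. I will use 0, 2, 5, 10, 20 and 100 J/m² at constant density and depth, plate for survival at once, and regrow in the dark. I will write "not detected" only where low doses with good survival also show nothing.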